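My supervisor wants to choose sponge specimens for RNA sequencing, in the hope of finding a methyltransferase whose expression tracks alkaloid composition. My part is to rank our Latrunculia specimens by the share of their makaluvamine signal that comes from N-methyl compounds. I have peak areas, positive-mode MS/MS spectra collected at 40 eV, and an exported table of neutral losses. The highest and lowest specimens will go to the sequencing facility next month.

The ranking depends on which peaks I count as methylated. Counting •CH₃ or CH₄ losses could put the wrong sponges on top, since methyl-free makaluvamines can give both, apparently through core rearrangement. I will instead require a reference spectrum match, or a 14.0157 Da increase in both precursor and core fragments (m/z 188.0818 becoming 202.0975) that other substituents do not explain. Unresolved peak area gets reported separately. These calls remain putative and the rule is unvalidated, so I will try it on makaluvamines I and A before ranking anything.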